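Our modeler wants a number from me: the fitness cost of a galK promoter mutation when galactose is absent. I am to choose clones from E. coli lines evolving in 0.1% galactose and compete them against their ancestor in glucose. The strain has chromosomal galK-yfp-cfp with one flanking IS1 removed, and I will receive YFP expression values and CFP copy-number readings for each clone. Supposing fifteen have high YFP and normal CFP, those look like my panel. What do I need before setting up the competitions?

The average will only mean what the modeler thinks it means if my panel really consists of single-copy promoter mutants. The colors cannot establish that. With this cassette in 0.1% galactose, some clones amplify galK while CFP remains ancestral. Losing the IS1 cuts amplification sharply, but some still occurs. The hidden events are probably repeat-independent duplications that take in galK and stop before cfp.

If I let those clones in, I will be averaging the cost of extra DNA copies with the cost of a changed promoter. More competition replicates would only make that wrong number more precise. So my effort goes first into measuring galK dosage.

I will streak each source population and take one bright colony and one ancestral-looking sibling. They will grow overnight in the galactose evolution medium, and I will freeze stocks and extract genomic DNA from those same cultures. I need DNA from the single-copy ancestor as well.

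Next comes qPCR, with three technical replicates each for galK and a reference gene outside the amplified region. A dilution series of genomic DNA gives me the slope of Ct against log10 template for each primer pair, and the efficiency is E = 10^(−1/slope). The Pfaffl calculation is then:

galK copies = E_galK^(ancestor Ct − clone Ct) / E_ref^(ancestor Ct − clone Ct), using each gene's own Ct values.

The sibling should sit near one. A candidate clearly above both sibling and ancestor gets scored as amplified, and that finding sends the whole high-YFP, normal-CFP class for retesting.

I will also sequence all fifteen promoters. Sequence alone would expose false promoter calls, but it would not explain those clones or show that a true mutant has only one copy. Any clone that is ancestral in both dosage and promoter goes on a separate list, to be searched for changes farther upstream or acting in trans.

I will book the qPCR machine first, then run the glucose competitions using only clones with one galK copy and a sequenced promoter mutation. Their mean cost is what I will send the modeler.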